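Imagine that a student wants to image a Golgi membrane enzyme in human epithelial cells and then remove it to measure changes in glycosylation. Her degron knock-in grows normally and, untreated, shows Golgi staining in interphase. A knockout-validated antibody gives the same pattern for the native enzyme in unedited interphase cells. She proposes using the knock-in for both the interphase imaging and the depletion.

**1. When would she need a second line for imaging?**

She would need one if the fusion did not match an independently established location. Healthy cells can carry a misplaced degron fusion, as with one putative Toxoplasma transporter whose terminus accepts small tags. Why and how often this occurs are open questions. She would then compare untreated degron cells with a small-epitope knock-in at matched stages, provisionally believing the small tag if they differed.

**2. Which fact settles the matter here?**

The validated antibody shows the untagged enzyme in the same place at the same stage. This gives her direct evidence about location, which normal growth could not provide. There is no shift to resolve, and another tagged line would add little.

**3. How should she proceed?**

She should apply the ordinary depletion controls: normal untreated shape and growth, efficient degradation, degron-free rescue and an independent knockdown. Glycosylation should be measured in parental and edited cells, each with and without inducer. She can go ahead with her one knock-in for both jobs.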